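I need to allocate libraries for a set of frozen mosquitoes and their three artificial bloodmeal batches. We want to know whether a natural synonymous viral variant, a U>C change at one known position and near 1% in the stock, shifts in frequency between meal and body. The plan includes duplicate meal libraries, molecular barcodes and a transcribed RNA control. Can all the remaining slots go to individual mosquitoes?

A rare allele measured against a baseline makes me pause, because occasional misreadings of an abundant type can rival the true count of a scarce one. Some bloodmeal batches gain rare G>U calls, probably through oxidation in blood. Summed across a genome, those inflate input diversity and suggest losses in the mosquito that never happened.

To mislead me, though, that damage must create or remove an allele I am scoring. Mine are U and C at a single position. Neither is guanine, so these meals could be full of G>U elsewhere without changing my ratio.

I'll use each meal as the baseline for its own mosquitoes, take ordinary background error from the control, and give every remaining slot to another body.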